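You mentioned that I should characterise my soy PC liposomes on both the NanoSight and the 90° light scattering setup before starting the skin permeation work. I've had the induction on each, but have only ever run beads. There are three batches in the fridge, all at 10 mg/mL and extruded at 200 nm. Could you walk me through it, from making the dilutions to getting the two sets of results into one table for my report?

Run the light scattering (DLS) first, then dilute those samples further for the NanoSight. Use the buffer the liposomes were made in, filtered at 0.1 or 0.2 µm. Let the stocks reach room temperature and mix by inversion, without filtering or sonicating them.

For DLS, add 10 µL of stock to 990 µL of buffer, giving 0.1 mg/mL. Load a clean, bubble-free cuvette, equilibrate for two minutes at 25 °C and take three measurements. For dilute aqueous buffer, use a viscosity of 0.89 mPa·s and refractive index of 1.33, adjusting if there is ethanol or sugar present. Record the Z-average and polydispersity index (PDI). Roughly 160 to 200 nm with a PDI below 0.2 is typical.

For the NanoSight, check that the buffer alone is nearly empty. Dilute the DLS sample 1:100, then 1:10, giving 1:100,000 overall, and adjust to get 20 to 100 particles per frame. Liposomes are dimmer than beads, so raise the camera level until faint ones are visible without saturating the bright ones. Check the temperature and viscosity, then record five 60-second videos, advancing the sample between them. Keep the camera level and detection threshold constant, and flush until clean between batches. Make these dilutions just before use, as very dilute vesicles are lost to tube walls. Use iterative maximum-likelihood analysis if available, since sizing tracks directly usually exaggerates the spread.

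Give each batch one row in your table, with columns for Z-average, PDI, NanoSight mean, mode, distribution standard deviation (SD), relative variance and particles per mL corrected for dilution. Relative variance is (SD/mean)², the figure to compare with PDI. Keep the NanoSight results number-weighted, because converting them to DLS's intensity weighting can make a broad batch look uniform. Report each as a mean with its standard deviation across repeats, and put weightings, dilutions, settings and batch ages underneath.

Expect DLS to read similar or somewhat larger because it favours bigger particles. Judge uniformity from relative variance and PDI together. They usually agree within about 0.05, though this may vary between instruments. If a batch shows a PDI above 0.3 or a micron-sized peak, try a fresh dilution, and re-extrude or remake it if that persists.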